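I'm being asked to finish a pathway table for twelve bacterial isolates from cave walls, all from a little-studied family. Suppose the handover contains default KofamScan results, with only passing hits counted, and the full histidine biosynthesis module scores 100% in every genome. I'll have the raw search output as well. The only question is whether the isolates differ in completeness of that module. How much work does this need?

The module is already full in every genome on passing hits alone, so this should be quick.

An unfamiliar bacterial family makes me think about near misses. Strict KOfam thresholds can leave proteins unannotated, and poorly studied families are where rescue most often improves completeness. If there were gaps, I'd go into the raw output for hits with e-values of at most 1e-5 and bit scores of at least half the threshold, and annotate a protein when those hits all named one KEGG Ortholog (KO). But rescue only adds calls to proteins that have none. It cannot take away a step or lift a score above 100%, so it cannot alter my answer.

Could the full scores be inflated? That problem arises when hits to profiles without thresholds are accepted unfiltered, as in MicrobeAnnotator v2.05. A very poor match can then stand in for a missing step. Default KofamScan skips those profiles, which leaves me nothing to remove or rescore. This is also a pathway of many steps, so the conclusion doesn't hang on a module completed by a single hit.

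That leaves the ordinary job. First, I'll record the software version, settings and KOfam release. Second, I'll list the passing gene and KO for each step in each isolate, so that a reader can trace the scores. Third, I'll enter the twelve completeness values in the table. Last, I'll word the result as a statement about encoded capacity, since annotations don't show that the enzymes are active.

I'll use the scores as supplied and report that histidine biosynthesis is complete in all twelve genomes, with no difference in completeness among them.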